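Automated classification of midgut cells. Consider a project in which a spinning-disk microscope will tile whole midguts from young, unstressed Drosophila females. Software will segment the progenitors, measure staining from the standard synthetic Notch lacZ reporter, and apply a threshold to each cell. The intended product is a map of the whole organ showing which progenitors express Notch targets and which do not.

The choice of reporter affects this map more than any threshold does. Su(H)GBE-lacZ marks enteroblasts but gives no signal in stem cells, although these have weak, Notch-dependent target expression. Software would therefore place the stem cells in the silent class throughout the organ, and measuring more cells would not correct the error.

Build the map with E(spl)mβ-lacZ, which labels both populations, the stem cells much more faintly. Cell identity must then come from a separate channel. Stain with anti-Delta (DSHB, 1:300) together with anti-β-galactosidase (Cappel, 1:6,000), and have the software identify stem cells by Delta before it examines the reporter.

Establish background by passing reporter-free guts through identical acquisition and analysis. A threshold chosen simply to separate bright cells from the rest would discard the faint population. Examine stem cells without bright neighbours as a separate group, because stray light or a misplaced boundary can assign enteroblast signal to an adjacent cell.

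The faint class then requires a loss-of-function control. Combine the reporter with Notch RNAi and a temperature-controlled progenitor driver, raise the cross at 18°C, and place 3- to 5-day-old adults at 29°C for 7 days. Process these beside equally shifted controls, and confirm that the faint staining is lost. Staining that remains after effective knockdown is not evidence of Notch activity. Knockdown also generates stem-like tumours, so the cells differ from normal stem cells in state and neighbours, and their segmentation should be checked by eye.

Although the software returns precise numbers, the evidence remains qualitative. Faint staining could represent sustained low signalling or stable β-galactosidase remaining from short, earlier pulses. A colour scale labelled as current Notch activity would therefore claim too much. Map the cells as strong, faint or reporter-negative, and label the faint class as Notch-dependent expression once the knockdown has removed it.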